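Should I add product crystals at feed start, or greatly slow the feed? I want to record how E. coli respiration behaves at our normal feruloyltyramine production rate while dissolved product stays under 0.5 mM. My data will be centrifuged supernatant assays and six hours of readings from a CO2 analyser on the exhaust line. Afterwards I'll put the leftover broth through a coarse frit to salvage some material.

Best answer. Solids fouling the sensor would be the common concern, but yours sits in the exhaust.

Introducing particles into a suspension bound for a filter does give me pause, because growth spread over many small ones can yield a cake that barely drains. This is probably why seeded feruloyltyramine broths clog, and why preparative runs are best left unseeded and filtered fresh.

Your frit may well clog too. By then, however, every measurement will have been made, and slow salvage cannot change a respiration trace. Slowing the feed would change the very production rate that you want to study.

Use the crystals. Add roughly 5% of a full run's final product as you start the normal feed, which should hold dissolved product below about 0.4 mM, and collect your six hours of data as planned.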